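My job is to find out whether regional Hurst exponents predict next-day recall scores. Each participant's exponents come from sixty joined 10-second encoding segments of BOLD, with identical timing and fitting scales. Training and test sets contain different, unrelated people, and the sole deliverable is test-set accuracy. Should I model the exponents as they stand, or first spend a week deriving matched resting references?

Leakage is the obvious worry, but nobody appears in both sets.

These values do come from reassembled recordings, and a measure of temporal structure can reflect the reassembly. Splicing short task segments generally lifts the exponent above the intact run's, towards that of segmented rest, perhaps partly by disturbing the trial rhythm. That misleads when someone reads the lift as cognition, which is why phase comparisons need similarly processed data, region by region.

My exponents may well be lifted too. But I'm reporting only how well they predict, and everyone goes through the same pipeline. Whatever splicing does, they will either predict unseen scores or fail to. I'll use them as they stand, keep regions as separate features, fit on the training set and evaluate once on the test set.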